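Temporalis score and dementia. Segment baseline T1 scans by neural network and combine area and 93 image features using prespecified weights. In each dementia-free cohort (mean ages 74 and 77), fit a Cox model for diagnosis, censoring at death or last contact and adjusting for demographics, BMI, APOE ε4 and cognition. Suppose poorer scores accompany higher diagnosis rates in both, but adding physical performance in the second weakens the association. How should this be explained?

If this analysis misled me despite agreement between two cohorts, I would look for something they share. Working backwards from diagnosis, I first reach censoring at death. People with poor muscle die sooner, so a higher diagnosis rate need not mean a higher lifetime probability of dementia. That matters for absolute risk at these ages, but the Cox model still estimates the rate among those alive. Frail people dropping out before diagnosis would more likely weaken the association than create it.

Further back is the scan. Head movement alters texture features, and people with early impairment may move more, which accurate segmentation would not reveal. To explain everything, motion would have to dominate the score and predict dementia beyond measured cognition. Some contribution is plausible, but I have no reason to think it dominates.

Earlier still is the baseline label. Dementia develops over many years, and weight loss and slowing can precede diagnosis in people who test normally. This is quite likely here. It would undermine a claim that muscle loss causes dementia, while leaving the score a valid early marker.

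I would therefore explain the weakening as overlap: the score and physical performance both capture frailty or declining physical reserve, which accompanies later dementia. Provided both models use the same participants, the remaining association shows what the score adds beyond performance testing. Attenuation cannot tell me whether performance is a mediator, a confounder or another sign of early disease, so I would report a replicated risk marker that is partly redundant with physical function.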